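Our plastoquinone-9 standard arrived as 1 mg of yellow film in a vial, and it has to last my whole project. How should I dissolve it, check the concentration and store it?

Dissolve the whole film in its original vial in HPLC-grade ethanol, measure the concentration by UV, and store small aliquots at −80 °C. Let the vial reach room temperature before opening, and work in dim light.

Use 2 mL in total, added in portions to rinse the walls and cap, and pool these in amber glass. Vortex until no film remains, warming it in your hand if needed. At 749 g/mol, this gives a nominal 0.67 mM. Hexane dissolves a stubborn film more readily, but needs replacing with ethanol before reversed-phase HPLC.

The supplied mass is only approximate, so check it as follows:

- Dilute 50 µL to 1 mL in ethanol and scan from 220 to 320 nm in a 1 cm quartz cuvette against ethanol. Expect a maximum near 255 nm with an absorbance around 0.5.
- Divide the absorbance by about 15.2 mM⁻¹ cm⁻¹ and multiply by 20 to get the stock concentration in mM. Published coefficients vary somewhat, so record yours and use it throughout.
- Inject some of that dilution to check purity, and keep the chromatogram for comparison. The rest can make your first calibration series, roughly 1 to 30 µM.

Divide the stock into about 20 portions of 100 µL in amber glass vials with PTFE-lined caps, flushed with argon or nitrogen. Keep a few in a second freezer as insurance. If you only have −20 °C, or the project will run for years, dry the reserve aliquots under nitrogen and redissolve them as needed.

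Warm and vortex each aliquot before opening, because plastoquinone can come out of cold ethanol. Recheck its absorbance before calibrating: a rise usually means evaporation, while new HPLC peaks suggest degradation. Working dilutions are best made on the day.

If you also need a plastoquinol standard, reduce a small portion with fresh sodium borohydride just before injection, as it reoxidizes too readily to store reliably.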